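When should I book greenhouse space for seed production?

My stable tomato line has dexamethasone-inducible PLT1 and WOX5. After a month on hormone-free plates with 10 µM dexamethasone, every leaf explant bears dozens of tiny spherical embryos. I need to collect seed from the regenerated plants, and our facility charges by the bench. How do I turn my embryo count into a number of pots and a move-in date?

Best answer: Don't book from that count. Tomato structures induced on those plates arrest while globular, so you could be paying for empty benches. Restart with local induction, which gives fewer embryos but can give plants.

Form beads by dripping sterile 1.6% alginate, 10 µl at a time, into excess 1% calcium chloride. Give them over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES (pH 5.8). Then load them in the same medium plus 10 µM dexamethasone, with two hours as a starting guess. Set one on the upper side of each young cotyledon or first true leaf, on plates free of hormones and dexamethasone. Run solvent-only beads and a few of your current plates alongside.

Expect embryos around week four, and transfer them to inducer-free medium once they have cotyledons. Shoots take roughly eleven weeks from the restart, so pencil in a date beyond that for rooting and acclimation. There is no established conversion rate. Base the pot number on your own rooted plants per explant.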